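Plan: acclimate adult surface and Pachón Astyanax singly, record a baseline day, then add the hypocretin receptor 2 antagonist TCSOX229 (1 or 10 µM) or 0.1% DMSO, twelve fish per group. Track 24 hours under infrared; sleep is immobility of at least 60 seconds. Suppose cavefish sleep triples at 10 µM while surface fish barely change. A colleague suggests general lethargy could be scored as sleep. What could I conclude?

My camera records only stillness, so a sleeping fish and a sluggish one could both cross the 60-second threshold. If the drug caused only general lethargy, though, I would expect surface fish in the same bath to accumulate more immobility too, and both populations to swim more slowly between pauses. The nearly unchanged surface fish argue against that.

Could they be at a ceiling? They sleep more than cavefish, but normally remain active for much of the day, leaving room for sedation to show. Cavefish could be uniquely susceptible to a nonspecific effect, but that requires an extra assumption, whereas greater dependence on wake-promoting hypocretin signalling predicts this pattern directly. I can check using the existing tracks: preserved swimming speed while awake would weigh further against sluggishness. A tap that rouses resting fish to normal swimming would add direct evidence of reversibility.

Provided the increase stands against baseline and DMSO controls, I would conclude that the antagonist selectively increases behaviourally defined sleep in Pachón fish, with general lethargy an unlikely explanation. This supports enhanced hypocretin signalling contributing to their short sleep, although it does not locate the evolved change in the receptor itself.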